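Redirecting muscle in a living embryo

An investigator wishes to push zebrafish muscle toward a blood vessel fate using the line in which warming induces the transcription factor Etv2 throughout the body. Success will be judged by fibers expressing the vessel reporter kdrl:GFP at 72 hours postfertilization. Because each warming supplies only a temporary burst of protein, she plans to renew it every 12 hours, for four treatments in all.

Renewing Etv2 in this way defeats its purpose. Embryos of this line show apparently converted fibers after one or two shocks, but have none at 72 hours after four. Four inductions also lower reporter expression in existing vessels and produce swelling around the heart. Suppression of vessel identity and simple injury are both possible explanations for the missing fibers, and neither has been demonstrated.

The best duration depends on the system. Three continuous days of ETV2 can turn most human pluripotent cells into vessel progenitors. In human fat-derived cells, ten days combined with inhibition of TGF-β signaling activates the vessel marker KDR in about half, and subsequent withdrawal improves maturation. Work in culture should therefore begin by comparing a pulse with several continuous days, with and without withdrawal, judged by viability and by early and mature markers.

In the embryo, timing matters, because muscle loses its responsiveness between 22 and 30 hours. Give one 30-minute shock at 38.5°C at 24 hours, and then leave the embryos at 28.5°C until scoring.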